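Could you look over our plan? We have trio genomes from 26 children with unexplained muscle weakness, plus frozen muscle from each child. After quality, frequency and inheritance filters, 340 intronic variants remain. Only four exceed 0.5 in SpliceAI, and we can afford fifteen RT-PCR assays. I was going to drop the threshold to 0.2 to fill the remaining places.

Keep those four, but a lower threshold cannot catch every branchpoint variant, because some score zero. Run all 340 through BPHunter. Retain substitutions and deletions affecting a branchpoint or its two upstream bases with a BPHunter score of at least 3. Put whole-motif deletions and branchpoint or −2 changes first, favoring introns with just one branchpoint. Also list variants that create an acceptor dinucleotide, however weak, between the branchpoint and natural acceptor. Give both lists assay places according to segregation and clinical fit, and never reorder the combined shortlist by SpliceAI.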